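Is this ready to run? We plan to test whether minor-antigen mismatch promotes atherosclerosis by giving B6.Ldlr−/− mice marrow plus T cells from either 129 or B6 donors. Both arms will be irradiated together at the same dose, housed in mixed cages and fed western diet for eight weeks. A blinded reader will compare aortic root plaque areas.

Radiation can itself alter plaque, but your arms get identical exposure, so that won't separate them.

I'm more concerned that your treatment arrives packaged with a different genome. Replace a tissue from another source and you import that source's susceptibility too, which matters whenever the tissue helps make the lesion. One arm will build plaque with 129 macrophages and the other with B6 macrophages. Less susceptible 129 cells could conceal real damage, while more susceptible ones could mimic it.

With BALB/b donors, plaques can come out smaller than with B6 donors although the mismatched T cells make them worse. Donor background is the likely explanation, but it is unproven and labs report mixed results. For 129, treat it as something to test.

Add a marrow-only arm for each donor before starting. Five million marrow cells, with or without five million T cells, is a reasonable dose to pilot for mild disease. Answer your question from 129 marrow with versus without T cells, and keep the B6 pair to show whether matched T cells do the same thing. Compare the marrow-only arms before interpreting anything across donors.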